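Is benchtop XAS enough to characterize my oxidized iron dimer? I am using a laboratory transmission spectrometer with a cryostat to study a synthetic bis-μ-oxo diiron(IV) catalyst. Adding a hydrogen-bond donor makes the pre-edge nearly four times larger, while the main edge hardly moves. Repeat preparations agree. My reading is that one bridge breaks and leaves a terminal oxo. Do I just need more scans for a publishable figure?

More scans won't settle it. Your additive might simply pull the intact bridges out of balance, increasing 3d–4p mixing. In calculations, such distortion can give about four times the symmetric area, right among open cores. How often that really happens is unknown, and computing areas for your dimer cannot decide between overlapping candidates.

Get the metal separation from EXAFS, expecting roughly 2.8–3.0 Å if closed and upward of 3.2 Å if open, subject to modeling your ligand. Then run Mössbauer. One narrow doublet counts against unbalanced bridges, whereas two doublets could fit either structure. Require both measurements to agree with your assignment.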